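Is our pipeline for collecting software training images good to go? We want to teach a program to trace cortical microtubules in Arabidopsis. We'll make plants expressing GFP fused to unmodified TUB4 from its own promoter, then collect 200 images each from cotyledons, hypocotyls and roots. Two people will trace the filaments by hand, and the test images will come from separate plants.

Best answer: Leakage between training and test sets is the familiar trap, and your separate plants deal with it. However, you are assuming that one tagged monomer reveals its polymer equally well everywhere. Incorporation can vary with cell type, leaving real filaments unmarked. Your annotators could agree perfectly on an almost empty tracing, and so label cells full of microtubules as having hardly any.

Expect that in your root images. Unmodified GFP-TUB4 joins microtubules above ground but stays cytosolic in roots.

Before transforming, mutate Thr166 to alanine and keep the native promoter, with GFP at the N-terminus. The variant marks root filaments strongly, probably because that position can no longer be phosphorylated, and the plants are reported to grow normally. Inspect all three organs in about ten T166A lines, exclude any with twisted growth, and verify the root filaments against an independent microtubule label before anyone starts tracing.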